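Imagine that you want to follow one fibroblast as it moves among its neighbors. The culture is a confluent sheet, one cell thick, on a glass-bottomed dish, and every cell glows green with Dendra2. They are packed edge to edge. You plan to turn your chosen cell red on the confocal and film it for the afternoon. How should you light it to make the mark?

Notice that the sheet is one cell thick. Crowding causes trouble for 405 nm conversion when expressing cells are stacked, because that light can also mark cells above and below the focus. That's when you would compare it with simultaneous blue and red light, which can confine the mark in depth. Here, though, there is glass underneath your fibroblast and medium on top, so there is no other cell along that axis to convert. Draw a small region inside the cell, convert it with ordinary 405 nm light, and start filming.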